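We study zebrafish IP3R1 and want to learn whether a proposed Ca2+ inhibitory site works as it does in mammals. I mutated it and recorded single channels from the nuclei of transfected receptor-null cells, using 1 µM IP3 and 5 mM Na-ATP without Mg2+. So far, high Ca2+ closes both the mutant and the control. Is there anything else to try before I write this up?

Most people would change IP3 next, but that will not reveal a defect hidden by saturating free ATP, which your solution probably supplies. Drop ATP to about 100 µM, near the mammalian type 1 EC50, and compare both channels again. Include 30, 100 and 300 µM measured free Ca2+, because inhibition should now begin later, and look for the mutant staying more active. Keep 5 mM ATP alongside for comparison. Whether fish receptors behave this way is uncertain, so check their ATP EC50 and adjust your low concentration to match.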